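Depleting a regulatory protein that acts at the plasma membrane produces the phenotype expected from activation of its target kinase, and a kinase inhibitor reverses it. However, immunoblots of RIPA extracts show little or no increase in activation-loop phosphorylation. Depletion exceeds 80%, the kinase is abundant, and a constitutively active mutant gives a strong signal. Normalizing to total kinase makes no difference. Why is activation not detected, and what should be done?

Most likely, only a small membrane pool is activated, and bulk kinase masks it, as can happen with Src family kinases in Csk-depleted cortical neurons. Normalizing to total kinase cannot correct that dilution.

- Enrich plasma membranes with phosphatase inhibitors present and compare phosphorylated with total kinase there. For Src family kinases, try surface-biotinylating intact cells, lysing in 1% Triton X-100 and comparing streptavidin pull-down/input pY416 ratios between depleted and control cells. Recovery requires association with surface proteins, so avoid SDS and confirm your kinase co-purifies. Alternatively, use phospho-specific imaging or a membrane-targeted activity reporter.
- Blot the RIPA pellet and a hot SDS lysate, since active kinase may be discarded with the cytoskeleton. This is the quickest check.
- Measure a direct substrate, because activation through conformation or recruitment may leave activation-loop phosphorylation unchanged.

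If all are negative, confirm specificity by re-expressing the regulator and using kinase knockdown or an unrelated inhibitor. The phenotype may only require basal kinase activity.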